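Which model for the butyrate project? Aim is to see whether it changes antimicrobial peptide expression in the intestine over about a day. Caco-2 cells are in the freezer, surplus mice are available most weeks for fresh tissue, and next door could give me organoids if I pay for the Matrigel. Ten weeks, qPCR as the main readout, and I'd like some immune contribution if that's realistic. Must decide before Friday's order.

Take the organoids and order the Matrigel (10 ml should do). Mouse explants contain immune cells but deteriorate over a day, so I'd mimic immune input with IL-22.

1. Spend three weeks expanding them, ideally a colonic line. Order species-matched IL-22 now, and check whether next door can spare medium.
2. Pilot 0.5, 1 and 2 mM sodium butyrate for 24 hours, checking viability. Differentiate for two days first, because butyrate inhibits stem cell proliferation.
3. Run vehicle, butyrate, IL-22 (5 ng/ml) and both across four passages. Measure Reg3b and Reg3g for mouse, or CAMP and DEFB4A for human. Validate two reference genes, since butyrate can shift them.

Thaw the Caco-2 as backup. They're the better choice if LL-37 is your main target and the organoids are mouse.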